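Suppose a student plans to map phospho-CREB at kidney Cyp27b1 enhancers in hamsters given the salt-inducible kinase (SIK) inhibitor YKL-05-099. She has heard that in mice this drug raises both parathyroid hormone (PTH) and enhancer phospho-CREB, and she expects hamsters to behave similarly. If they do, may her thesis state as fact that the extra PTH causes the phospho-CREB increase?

**Is that cause established?**

No. Even in mice it is only likely. SK-124 recruits CRTC2 without raising PTH or phospho-CREB, but it also differs in selectivity, dose and vehicle.

**What should she check in hamsters?**

Results vary by lab and may vary by species. Starting with SK-124, she should compare each drug's serum PTH with its vehicle's at 0.5, 1 and 3 hours and at harvest.

**What should she write?**

She should credit SIKs only with effects also seen without elevated PTH, and write "probably PTH-driven" unless blocking the hormone or its receptor removes the increase.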